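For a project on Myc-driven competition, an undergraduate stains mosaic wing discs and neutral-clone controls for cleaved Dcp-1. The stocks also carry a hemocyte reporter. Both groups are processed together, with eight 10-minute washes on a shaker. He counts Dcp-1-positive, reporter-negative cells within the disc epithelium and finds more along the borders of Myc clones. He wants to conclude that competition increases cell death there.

Keep the staining protocol and compare the counts in the usual way.

1. When could eight shaken washes undermine a comparison between such discs?

They could when the objects counted are hemocytes on the outside. Forceful washing can remove recruited cells along with bystanders, while omitting washes leaves a noisy background. One then tests increasing wash numbers, expecting about three or four gentle ones to clear controls yet spare recruits. That pattern has not held in all labs and needs checking against a known recruiting condition.

2. Which detail shows that this concern is absent here?

His cells lie within the fixed epithelium. They are crosslinked to their neighbors, so washing does not sort them by how tightly they cling. Thorough washes simply clear unbound antibody, and cutting them back could worsen background staining.

3. How should he finish the analysis?

He should code the images, count dying cells within a preset distance of clone borders, and divide by border length. He can then compare genotypes using one value per animal. A reproducible excess beside Myc clones supports his conclusion.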